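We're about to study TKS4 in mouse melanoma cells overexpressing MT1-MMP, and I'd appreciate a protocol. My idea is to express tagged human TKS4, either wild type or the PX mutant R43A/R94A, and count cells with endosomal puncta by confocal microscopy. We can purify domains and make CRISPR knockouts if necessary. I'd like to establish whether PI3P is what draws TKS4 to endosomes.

Add R43A and R94A individually, because the combined mutant cannot assign a loss to PI3P. Its counterpart in TKS5 disables two things. In human cancer cells overexpressing MT1-MMP, TKS5 R42A still associates with the protease and mostly reaches endosomes, although its domain no longer binds lipid strips. R93A retains most strip binding but neither associates nor gets recruited. Whether the contact is direct is unknown.

TKS4 shows the same localisation pattern, so expect a small reduction with R43A and loss with R94A. Confirm that in your mouse line, and measure the TKS4 binding activities yourself.

1. Purify the wild-type, R43A, R94A and double-mutant domains and compare them on lipid strips. Read these qualitatively, as bilayers may give a less tidy distinction.
2. Test all four for co-immunoprecipitation with MT1-MMP, once as whole TKS4 and once as the PX domain alone.
3. Replace cell counting with intensity measurements inside segmented endosomes, comparing cells with similar TKS4 and MT1-MMP levels. A cell with somewhat dimmer puncta would still count as positive.
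4. Follow wild-type TKS4 after 6 µM SAR405 for 15 minutes, alongside vehicle. This inhibits VPS34 and depletes endosomal PI3P. If your cells form invadopodia, TKS5 there is a useful control, since it relies on PI(3,4)P2 and persists.
5. Knock out endogenous MT1-MMP, then compare re-expressed full-length and tail-deleted protease. Native MT1-MMP can make a total dependence on the tail appear small.

Restrict your claims to overexpressing cells, since even for TKS5 the lipid's share at endogenous levels is unsettled.

If R94A binds lipid and still misses endosomes, don't count that loss as evidence for PI3P. Conclude that PI3P and MT1-MMP both recruit TKS4 if the singles, the inhibitor and the tail deletion all support it.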